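Dear student,

A glance at certain mutant zebrafish hearts suggests that their pacemaker has expanded, when it is actually missing. The pacemaker reporter also glows in cells from the heart's outer layer, and in these mutants they gather along the atrial wall.

The mouse placenta sets a similar trap. A genetic label for vessel lining also marks some of the tissue surrounding maternal blood, probably because both express the driver gene, and fetal vessels get overestimated. Each label covers more than its name promises.

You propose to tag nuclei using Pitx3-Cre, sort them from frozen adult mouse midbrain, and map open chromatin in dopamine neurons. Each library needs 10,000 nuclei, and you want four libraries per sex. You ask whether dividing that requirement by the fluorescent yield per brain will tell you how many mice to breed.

That calculation treats everything marked as the intended type, although any lineage sharing the marker inflates the count. Other Pitx3-expressing neurons would be your outer heart cells or placental tissue. You would breed too few mice, and attribute foreign regulatory regions to dopamine neurons.

The related Pitx3-eGFP reporter labels Dat-low neurons, roughly half non-dopaminergic, which can climb from about 11% in tissue to over half of sorted adult cells. Nuclei may escape that enrichment, but extracting them won't make a label more selective, and your driver needs its own check.

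Before breeding, count tag, TH and Slc6a3 overlap in sections through the midline, and compare with a single-nucleus RNA pilot. If the population is mixed, profile RNA and chromatin together in individual nuclei, and budget mice from the yield of clusters co-expressing Th, Slc18a2 and Slc6a3.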